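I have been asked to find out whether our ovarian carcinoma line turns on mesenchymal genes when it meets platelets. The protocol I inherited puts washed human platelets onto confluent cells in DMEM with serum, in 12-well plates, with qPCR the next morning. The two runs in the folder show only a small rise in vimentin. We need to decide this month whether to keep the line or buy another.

I can't judge the line yet. DMEM has about 1.8 mM calcium, which probably lets washed platelets activate before reaching the cells, weakening induction. More platelets would meet the same conditions, and thrombin would bypass tumor-triggered activation.

I'll first add EGTA to fresh medium immediately before the platelets, roughly matching the calcium. For 2 mM in a final 480 µL, I need 9.6 µL of 100 mM stock. Platelets follow at 2 × 10⁷/mL, and I'll rinse and collect RNA at 18–20 hours.

Overshooting worries me, because going above about 3 mM can nearly erase the response. The evidence is also thin, and the mechanism is inferred. So I'll run 0, 1, 1.5, 2, 2.5 and 3.5 mM, each with buffer, platelets or 20 ng/mL TGF-β. I want the strongest platelet induction that leaves baseline expression, the TGF-β response and attachment unchanged.

I'll also compare resting vimentin with our other lines, since a high baseline shrinks fold changes. Then we can decide about buying cells.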